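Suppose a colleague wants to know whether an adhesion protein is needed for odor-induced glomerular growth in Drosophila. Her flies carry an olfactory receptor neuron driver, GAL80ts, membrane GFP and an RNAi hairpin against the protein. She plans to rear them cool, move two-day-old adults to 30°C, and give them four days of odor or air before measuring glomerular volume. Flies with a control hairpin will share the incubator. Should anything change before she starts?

Her induction can stay as it is. Young adults, a shift to 30°C and an anatomical readout do deserve a second look when the transgene is tetanus toxin light chain. That toxin can damage fly olfactory receptor axons even when it is confined to adulthood, so a volume measurement may record injury. Anecdotally, the damage is worse in younger flies and with warmer induction, which is why toxin users might begin with eight adult days at 17°C followed by 27.5°C.

These flies express a hairpin and carry no toxin, so that source of injury is absent. Ordinary 30°C induction is appropriate for RNAi with temperature-matched controls, which she has. A cooler shift could weaken her knockdown, and the wait would change the age she is studying for no good reason.

The work should run as follows.

1. Rear both hairpin genotypes together at the cool temperature, so that GAL80ts holds expression down during development.
2. Move age-matched adults to 30°C together, and split each genotype between odor and air. Heat can affect the animals by itself, so all four groups need the same temperature history.
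3. Verify that the target protein falls during the exposure, as in any knockdown. A protein that lingers could make a negative result uninformative.
4. Dissect and image all groups in the same way, and code the files. Measure glomerular volume blind, noting the condition of the labeled axons along the way.
5. Compare raw volumes in the two air groups to see whether the knockdown alters baseline size. Then test whether the difference between odor and air depends on genotype.

She should go ahead with two-day-old adults at 30°C, as planned.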